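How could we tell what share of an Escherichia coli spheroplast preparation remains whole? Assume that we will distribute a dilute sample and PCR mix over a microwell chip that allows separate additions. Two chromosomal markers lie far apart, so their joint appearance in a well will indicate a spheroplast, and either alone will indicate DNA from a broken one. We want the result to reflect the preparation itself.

Each spheroplast arriving whole contributes a double positive, while one bursting earlier should contribute mostly singles. Counts therefore reflect integrity at partitioning, including any damage from premixing, however hurried. PCR reagents lyse gonococci and might also burst spheroplasts. The mix's alkalinity may be responsible, or perhaps its detergent.

It follows that contact should wait until the wells are occupied, although a quick premix might match that result. Trust premixing only after equal-input replicates of both orders agree. For this preparation, load spheroplasts in their supporting medium, then PCR mix, then oil immediately.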